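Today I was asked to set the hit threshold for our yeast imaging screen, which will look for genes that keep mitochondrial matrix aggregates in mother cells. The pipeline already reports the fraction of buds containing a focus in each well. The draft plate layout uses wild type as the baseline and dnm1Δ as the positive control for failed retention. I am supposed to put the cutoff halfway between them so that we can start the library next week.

My cutoff only works if the positive control really loses retention. Cells missing just DNM1 keep fusing their mitochondria into nets, where aggregates collect, so those wells could score at or below baseline. The midpoint would then be meaningless.

I will substitute dnm1Δ fzo1Δ, which lacks both fission and fusion and keeps its tubules. I will also try dnm1Δ mgm1Δ, whose apparently divided matrix should suppress the remaining clustering. The evidence for this is narrow, so I will confirm on a pilot plate that both exceed wild-type inheritance before choosing any threshold.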